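Brighter staining of the receptor Siglec-1 after sugars are stripped from a cell looks like increased production. In fact, the receptor clings to those sugars, which partly conceal it from one antibody. Their removal uncovers receptor that was already there.

An antibody against the protein METTL3 misleads in a related way. It passes specificity tests and stains nuclei, yet overlooks most of the cytoplasmic protein, possibly because of partners or folding. Both reagents recognise the right molecule while missing some of it.

**Worked case**

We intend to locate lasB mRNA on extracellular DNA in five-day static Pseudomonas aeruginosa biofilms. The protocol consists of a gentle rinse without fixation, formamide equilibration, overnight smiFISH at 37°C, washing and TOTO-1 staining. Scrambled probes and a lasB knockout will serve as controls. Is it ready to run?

The target is sought in a complex, where occupied sites escape detection, and the controls test only specificity. DNA conceals this transcript much as sugars conceal the receptor. Fibres will be dark in samples and controls alike, and the matrix pool will be overlooked like cytoplasmic METTL3.

The protocol therefore needs a partial digestion to expose the RNA. Before the formamide, apply 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Adopt the lowest dose giving distinct signal on continuous fibres, usually 0.05–0.1 mg/mL. Digest both controls too, because undigested fibres would be blank regardless.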